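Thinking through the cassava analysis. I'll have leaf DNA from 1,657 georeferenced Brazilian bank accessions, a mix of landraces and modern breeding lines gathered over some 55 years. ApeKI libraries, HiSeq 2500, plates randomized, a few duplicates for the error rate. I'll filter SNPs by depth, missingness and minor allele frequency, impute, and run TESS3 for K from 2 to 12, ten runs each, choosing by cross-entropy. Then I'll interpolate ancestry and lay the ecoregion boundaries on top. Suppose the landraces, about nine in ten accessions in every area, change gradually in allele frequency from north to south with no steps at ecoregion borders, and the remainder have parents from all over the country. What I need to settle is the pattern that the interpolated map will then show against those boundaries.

TESS3 describes each accession as a mixture of K ancestral populations and encourages neighbours to have similar proportions. It never sees the ecoregions. A gradual cline will be fitted as northern and southern components trading off smoothly, with higher K adding overlapping intermediate components. Cross-entropy may keep falling without a clear elbow, so the chosen K won't be a count of real populations.

Could the breeding lines distort this? Their ancestry has little to do with where they were collected, so they could create patches or steps if they dominated particular areas. But they are about one in ten everywhere. They will pull each local average slightly towards the national mixture, flattening the gradient by roughly a tenth and adding some local noise where sampling is thin. Related lines might get their own component at high K, but it would be geographically scattered. None of that puts a step at a border, so they can stay in.

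I'll plot the ancestry proportions themselves, since colouring each location by its largest component draws a sharp line wherever two smooth surfaces cross.

The map should show broad north-to-south ancestry gradients running straight through the ecoregion boundaries. Ecoregions at different latitudes will differ in average ancestry, but the transitions will not systematically follow or steepen at their borders.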